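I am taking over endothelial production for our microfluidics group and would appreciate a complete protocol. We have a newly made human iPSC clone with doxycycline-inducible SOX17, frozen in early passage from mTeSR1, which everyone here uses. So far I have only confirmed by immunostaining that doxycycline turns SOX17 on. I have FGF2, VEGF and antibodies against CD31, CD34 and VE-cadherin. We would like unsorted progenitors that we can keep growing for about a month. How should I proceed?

Your most consequential choice may come before any doxycycline is added. Using the group's mTeSR1 and tuning only the induction could leave a third or more of your cells short of CD31/CD34 double positivity. Adapting them to albumin-free E8 can cut that remainder to about a tenth, which higher FGF2 doses will not do.

1. Thaw into mTeSR1 with Y-27632 overnight, and let the clone recover.
2. Move it into E8 for multiple passages before you bank or convert it. I would use three, though nobody has defined a minimum.
3. Maintain a sister culture in mTeSR1. The E8 benefit has thin support, from one embryonic line, and some iPSCs may convert well without adaptation. Give both cultures exactly the same treatment from here on.
4. On day 0, change to Advanced DMEM/F12 supplemented with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline. Continue induction for at least four to five days, as weaker or shorter exposure lowers conversion.
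5. Dissociate on day 2 and reseed at lower density. Skipping this can sharply reduce conversion.
6. Add FGF2 at 25–50 ng/mL from day 2 through harvest. Your VEGF cannot replace it. Set aside controls without doxycycline and without FGF2.
7. Sample on days 5–8 for CD31/CD34 co-staining and VE-cadherin. Always include CD31, since the other two can appear in partly converted cells. Compare the cultures day for day, and then settle your maintenance medium and harvest time.
8. Expand the product in EGM-2 with SB431542. CD34 should fade with maturation while CD31 and VE-cadherin remain.
9. Test acetylated LDL uptake, tube formation and TNF-α-induced ICAM1.

If purity sticks near 60%, revisit the maintenance history before increasing any dose. You will also need to test perfusion in your devices separately, because these assays do not demonstrate it.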